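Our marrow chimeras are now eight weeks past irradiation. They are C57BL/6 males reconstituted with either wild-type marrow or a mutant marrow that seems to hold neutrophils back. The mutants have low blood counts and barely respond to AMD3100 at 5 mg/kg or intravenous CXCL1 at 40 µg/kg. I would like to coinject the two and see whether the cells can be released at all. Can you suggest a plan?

Give AMD3100 first and hold the intravenous CXCL1 for 20 minutes. Coinjection at these doses could rapidly kill your chimeras, including those with wild-type marrow, whereas that delay has been tolerated. The warning rests on little evidence and is not consistent across laboratories, but it comes from animals much like yours.

Check the delayed schedule in a few mice of each kind, using your planned routes. Set humane endpoints in advance, observe without interruption after CXCL1, and halt to review dosing if any become distressed.

Then run vehicle, each agent and the pair, filling unused injection slots with vehicle. Collect a predose sample and small bleeds one, two and three hours after the second slot.

Wild-type chimeras should show an approximately additive rise of 10- to 14-fold, no more than about twice a single agent. Strongly retaining mutants may rise around 40-fold. Since fold change is the count divided by that mouse's baseline, their low starting values inflate it. Compare absolute counts before concluding that release is fully restored.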